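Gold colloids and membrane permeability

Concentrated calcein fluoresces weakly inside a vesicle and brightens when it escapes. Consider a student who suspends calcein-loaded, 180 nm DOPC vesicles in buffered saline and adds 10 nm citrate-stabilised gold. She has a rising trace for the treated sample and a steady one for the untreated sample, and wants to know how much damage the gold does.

Her traces describe gold and salt acting together. In 100 mM NaCl, such particles cause rapid release. In low salt, they attach to the bilayer and bend it, but very little dye escapes. Because salt alone also leaves vesicles sealed, subtracting the untreated trace cannot isolate the action of gold.

The remedy is to repeat the assay with a non-ionic osmolyte. Prepare sucrose and NaCl solutions of identical buffer and pH, each matched to the measured osmolarity of the vesicle contents. Follow one vesicle preparation in both, with and without a fixed dose of gold per lipid, and finish by adding Triton. Calculate percentage release as 100 × (F − Fblank)/(FTriton − Fblank), taking each solution's own untreated sample as its blank. To exclude protection by sucrose, repeat in buffer alone with a blank for osmotic leakage.

Release restricted to saline is reported as salt-dependent, whereas release in both solutions shows that added salt is unnecessary. The mechanism remains unsettled, and other sizes, coatings, lipids and salt concentrations need their own comparison.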